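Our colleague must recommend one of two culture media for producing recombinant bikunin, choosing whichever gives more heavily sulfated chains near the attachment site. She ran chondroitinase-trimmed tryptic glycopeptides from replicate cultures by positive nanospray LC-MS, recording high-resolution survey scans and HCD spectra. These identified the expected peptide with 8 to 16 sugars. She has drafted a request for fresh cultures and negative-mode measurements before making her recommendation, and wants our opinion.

Repeating the work in negative mode is the natural first move, but her existing precursors can probably rank the media. HCD strips sulfate heavily, whereas gentle ionization appears largely to preserve it.

She should subtract peptide, bare sugars, adducts and other modifications, including phosphate, from each neutral precursor mass, then divide by 79.9568. Comparing signal-weighted counts at matching chain lengths gives the ranking.

Evidence across instruments is thin, so she should first check whether lighter forms exactly coelute with heavier ones. Substantial source loss would make the counts minimums and justify a gentler rerun before choosing.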